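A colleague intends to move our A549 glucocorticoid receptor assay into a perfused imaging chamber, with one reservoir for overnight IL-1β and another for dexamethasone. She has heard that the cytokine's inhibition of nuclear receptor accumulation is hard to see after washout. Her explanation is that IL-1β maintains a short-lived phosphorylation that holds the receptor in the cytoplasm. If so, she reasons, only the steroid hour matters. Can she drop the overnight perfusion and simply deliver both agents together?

She should not build the schedule on that explanation. The molecular reason for the timing requirement is unknown, and her phosphorylation idea is only a possibility. Her shortcut also fails in ordinary A549 cultures, where IL-1β added only with the steroid gives no clear drop in nuclear receptor. Pretreatment followed by steroid alone gives no clear drop either, although a small deficit may remain. Detectable inhibition takes both prior and continued exposure.

She should perfuse 5 ng/mL IL-1β for 16 hours, then switch for one hour to 10 nM dexamethasone plus 5 ng/mL IL-1β. Steroid-only, vehicle and cytokine-only channels need identical flow and reservoir switches. After fixing and staining, she should calculate 100 × nuclear intensity / steroid-only nuclear intensity. Cytoplasmic and total receptor need measuring too, because IL-1β itself lowers receptor levels.

In ordinary culture this schedule gives about 70. She should confirm that her medium matches in both phases and check that value under flow before relying on it. The overnight step stays, and IL-1β goes into both reservoirs.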